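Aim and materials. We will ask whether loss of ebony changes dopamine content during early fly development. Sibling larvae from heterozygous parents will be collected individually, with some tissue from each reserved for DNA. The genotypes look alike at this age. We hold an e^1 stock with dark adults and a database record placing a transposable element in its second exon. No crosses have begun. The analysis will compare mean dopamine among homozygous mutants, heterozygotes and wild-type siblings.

Genotype assignment. We will use e^11, because our question requires only loss of function and the annotated e^1 insertion is an unreliable PCR target. Dark e^1 homozygotes can yield a normal-sized product across exon 2, which would put all three genotypes in the wild-type group. Findings vary among laboratories, so we will run that reaction on our own dark adults and record the result.

The e^11 deletion removes about 500 bp. We will find it with overlapping amplicons, sequence its breakpoints, and design flanking primers giving 900 bp from wild type and about 400 bp from the mutant. Animals with both bands will be scored as heterozygous.

Acceptance criteria. Known heterozygotes must show both products after the same extraction used for samples, and sibling counts should be near 1:2:1. Absence of Ebony will be assessed by immunoblot, since raised transcript levels in e^11 make quantitative RT-PCR misleading.

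Interpretation. Alleles may differ biologically, so we will outcross e^11 to our control background for six generations and confirm any dopamine effect by RNAi.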